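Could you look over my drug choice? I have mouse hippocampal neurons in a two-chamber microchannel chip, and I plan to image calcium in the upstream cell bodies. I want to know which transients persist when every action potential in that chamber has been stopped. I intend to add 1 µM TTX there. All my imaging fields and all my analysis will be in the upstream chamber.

Your choice is right. Upstream TTX becomes a problem when you stimulate the channel axons and measure downstream responses, most of which it removes. You are analyzing only the treated chamber and need all its spikes gone. Glutamate antagonists would spare intrinsic firing, leaving spike-driven transients in your data.

Image a baseline, repeat after a sham medium exchange, and then add the drug. Allow 20 minutes after each handling step and return to the same fields with the same settings. Go ahead with TTX at 1 µM.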